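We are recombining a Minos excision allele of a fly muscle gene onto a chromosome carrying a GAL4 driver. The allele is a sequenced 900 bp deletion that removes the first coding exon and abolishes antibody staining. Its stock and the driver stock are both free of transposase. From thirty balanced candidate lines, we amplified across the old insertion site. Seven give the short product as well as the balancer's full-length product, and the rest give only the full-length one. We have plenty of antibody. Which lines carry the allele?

Start from how each band came to exist. When transposase cuts out an element, every repaired chromosome is a separate event with an unknown sequence. PCR sizing reports only appreciable length changes between the primers. A newly made line can therefore give a normal band and still lack protein, perhaps through a small or distant lesion. Such lines need staining first.

These thirty lines arose differently. Neither parent supplied transposase, so no new excisions occurred. Meiosis simply passed on one of two existing versions of the locus, and the rule follows in three steps.

1. The driver chromosome and the balancer each give a product of length L.
2. The characterized allele gives a product of length L − 900 bp.
3. The missing sequence is the lesion being tracked, so the short band identifies the allele directly. A line with only the full-length band did not inherit it.

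Genotype by PCR as usual, with both parental stocks and a no-template reaction alongside. Keep the seven lines, confirm that they carry the driver, and discard the rest. Staining all thirty would add nothing to this decision.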